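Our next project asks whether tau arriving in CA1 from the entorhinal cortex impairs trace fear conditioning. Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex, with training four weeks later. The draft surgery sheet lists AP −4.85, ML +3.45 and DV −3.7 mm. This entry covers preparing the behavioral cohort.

1. Change DV to −3.3 mm, keeping AP and ML. This gives CA1-selective spread. At −3.7, tau spreads to the dentate gyrus with weaker CA1 labeling, despite the Wfs1-Cre driver.
2. Pilot both depths with a Cre-dependent reporter, because evidence for the depth effect is limited. Confirm that dorsal injections label axons in CA1 stratum lacunosum.
3. Map each injection's center and ventral extent, blind to hippocampal staining and behavior. Analyze ventral placements separately, because a memory deficit in those mice could reflect dentate tau.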